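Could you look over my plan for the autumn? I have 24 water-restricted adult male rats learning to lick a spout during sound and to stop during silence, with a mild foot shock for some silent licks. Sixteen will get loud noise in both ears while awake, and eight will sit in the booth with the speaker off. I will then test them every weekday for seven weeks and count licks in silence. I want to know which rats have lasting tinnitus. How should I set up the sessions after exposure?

Leave the shock on after exposure, with the same schedule for all 24 rats. Use the final training settings: the lowest 1-second current that breaks each rat's spout contact, on at most half of silent licks, up to ten per session, sparing the first 2 seconds of silence.

Switching it off is tempting, since punishment might train the signal away. Yet in many exposed rats, tinnitus-like licking survives seven weeks of this daily schedule, while shams stay suppressed. In shock-free sessions a week or more apart, even shams exceed the baseline cutoff, though that evidence comes from few animals. Missing shock or missing practice could explain it, and daily shock-free testing isn't established.

Before exposure, confirm over four sessions that each rat averages at most one lick per silent trial, scored by the preceding frequency band. Classify in weeks five to seven, because nearly all exposed rats start positive.

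Test your eight shams on the same days. If they stay within the one-lick cutoff, call exposed rats positive when any band consistently exceeds it. Otherwise, use the range of time-matched shams.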